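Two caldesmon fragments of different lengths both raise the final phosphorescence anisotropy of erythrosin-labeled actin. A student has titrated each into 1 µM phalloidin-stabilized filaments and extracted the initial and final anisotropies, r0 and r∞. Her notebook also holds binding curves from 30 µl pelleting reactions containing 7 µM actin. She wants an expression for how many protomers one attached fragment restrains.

First measure v, the fragments bound per protomer, by pelleting each construct with 1 µM actin under the optical conditions throughout the titration. Using 210 µl preserves the pellet mass. The derivation shows why this comes first.

Filament rotation lowers anisotropy from r0 to r∞. Modeling it as wobble in a cone gives √(r∞/r0) = cos θ(1 + cos θ)/2, hence θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

Suppose fragments bind randomly and each restrains n protomers. A protomer escapes with probability (1 − v)^n. Averaging free protomers, of amplitude θ0, with restrained ones, of amplitude θsat, gives θ = θsat − (θsat − θ0)(1 − v)^n.

At low occupancy, θ0 − θ ≈ (θ0 − θsat)nv. Because n multiplies v, doubling the assumed occupancy roughly halves n, in every replicate alike. Apparent constants from 7 µM could introduce such an error for either fragment alone, despite depletion correction. This possibility is thinly documented and unexplained, so overlay predicted and measured occupancies.

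Finally, check for bundling, report θ0 − θsat and approximate n separately, and infer cooperativity only if the curve clearly outperforms a straight line.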